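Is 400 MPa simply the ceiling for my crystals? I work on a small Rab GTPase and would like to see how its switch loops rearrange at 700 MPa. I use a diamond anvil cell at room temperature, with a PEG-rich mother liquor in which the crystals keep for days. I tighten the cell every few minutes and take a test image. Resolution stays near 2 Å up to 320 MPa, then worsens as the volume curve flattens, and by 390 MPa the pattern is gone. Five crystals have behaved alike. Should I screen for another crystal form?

Tightening steadily until the pattern disappears only finds the limit of that schedule, and the usable range could be twice as large. Your flattening curve hints at a transition. Fast compression is thought to scramble the conformers there, because a concerted change across the lattice is slow.

Before rescreening, give a new crystal a night well below that region. Start with about 260 MPa, which is two-thirds of your threshold, provided volume still drops linearly there. Leave it for 12–16 hours and keep it even if the images look poorer. Check the pressure in the morning, then proceed to 700 MPa. Increments of 50 MPa every 5–10 minutes are plausible, though untested. Take your data when both pressure and cell parameters are steady.

Look for a discontinuity in volume against pressure, possibly an expansion, and compare the loops with an ambient structure in the same PEG solution.

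Experience with this is limited to one protein, and neither creeping through the transition nor waiting above it is an established alternative. If your first attempt fails, extend the wait or change its pressure with another crystal.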